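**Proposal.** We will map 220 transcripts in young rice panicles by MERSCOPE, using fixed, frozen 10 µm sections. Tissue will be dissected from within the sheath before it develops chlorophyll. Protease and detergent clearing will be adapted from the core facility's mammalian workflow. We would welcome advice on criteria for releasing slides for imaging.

**Review.** Many readers will think first of chlorophyll, but your sampling stage avoids it. My concern is a release standard inherited from very different samples, because workable candidates that lack the expected trait never get tried. Gene editors who search only beside Cas9's preferred motif, for instance, overlook useful guides beside a weaker one.

The mammalian workflow will expect transparency. Young wheat inflorescences image well without achieving it, probably because cell walls stay intact. I suspect rice will too, in which case you would be withholding good slides.

Please pilot a fixed schedule, regardless of transparency, with one day's digestion at 47 °C and one to four days without enzyme at 37 °C. Inspect autofluorescence before and after an initial 3–8 hour photobleach, and on the run day. Release slides with lowered background and clear DAPI-stained nuclei, then check that decoded markers fall in the expected tissues.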